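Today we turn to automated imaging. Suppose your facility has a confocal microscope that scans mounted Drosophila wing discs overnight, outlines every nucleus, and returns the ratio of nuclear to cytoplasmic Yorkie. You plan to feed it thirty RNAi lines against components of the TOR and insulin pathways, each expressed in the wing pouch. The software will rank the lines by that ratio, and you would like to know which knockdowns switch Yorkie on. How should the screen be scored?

Score it on transcription, because the ratio could put your list upside down. When TOR is genetically inhibited in the wing pouch, Yorkie becomes more nuclear while its targets fall. The software would measure that shift perfectly well and hand you, as top activators, lines in which Yorkie output has dropped. Insulin-pathway inhibition also makes Yorkie more nuclear, so those lines need checking too. A phospho-S168 channel will not rescue you, since low TOR reduces that phosphorylation as well and makes the false impression more convincing.

Here is how to set it up. First, cross in at least two transcriptional reporters, such as fj-lacZ and the diap1 enhancer reporter 2B2C-lacZ, in separate crosses because both use the same stain. Do not build the screen on ex-lacZ alone. It can miss Gal4-driven TOR inhibition at 25°C and yet respond to the stronger inhibition at 29°C.

Second, use one driver and one temperature throughout, and include both a driver-only control and Yorkie RNAi for each reporter. This is the step that makes the scores meaningful, because it shows you whether the reporter can register a loss of Yorkie under your conditions.

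Third, have the instrument measure reporter intensity in the pouch against the matched control, with the same acquisition settings. Leave hinge and body wall out of the mask, since the low-TOR pattern is not evident there.

Fourth, read the results. Discard any reporter that ignores Yorkie RNAi. Among the rest, a fall with your test line points to reduced Yorkie output, a rise supports activation, and no change gives you no reason to implicate Yorkie. If you also stain for DIAP1, read it beside the reporters, because any line that pushes TOR abnormally high can lower the protein without detectably changing them.

So keep the nuclear ratio as a descriptive column, and rank the thirty lines by the validated reporters.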